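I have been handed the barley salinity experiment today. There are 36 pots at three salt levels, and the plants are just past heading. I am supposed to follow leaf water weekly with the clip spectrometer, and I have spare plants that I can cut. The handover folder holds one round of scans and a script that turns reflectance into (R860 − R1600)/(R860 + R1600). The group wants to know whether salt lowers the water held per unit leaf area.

First I must scan each chosen leaf from above and below, at every salt level, and record which is which. The old scans don't say, so I can't trust them as a baseline.

My worry comes from wheat flag leaves, where the underside gives more near-infrared and less 1600 nm reflectance. This script would call that extra water, although the deep absorptions at 1400 and 1900 nm make the top look wetter. One leaf has one bulk water content, so the gap is bias, probably from structure or dry matter. If salt twists the blades and changes which side I tend to clip, I could manufacture a treatment effect.

Barley may behave differently, so I'll plot underside minus top across the spectrum. Then I'll model each index with side, salt and their interaction, nesting leaves within pots. An interaction would rule out subtracting a single offset.

I'll also invert PROSPECT for equivalent water thickness, and use it if it ignores side here, as it seems to in wheat. On the spares, I'll check the estimates against (fresh mass − dry mass)/area.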